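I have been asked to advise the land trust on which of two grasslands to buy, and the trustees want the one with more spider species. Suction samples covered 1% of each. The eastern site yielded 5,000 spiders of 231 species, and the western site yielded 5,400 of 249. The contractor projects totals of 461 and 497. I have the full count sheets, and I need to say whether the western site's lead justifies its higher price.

Most people would attach Fisher's variance to each total and compare them. That gives standard errors near 6, and the lead of 36 looks decisive. But that variance flattens at α ln 2, so it cannot reflect that 99% of each site went unsampled.

I need to return to the sheets. First I will check the logseries fit, looking for about twice as many singletons as doubletons and running a chi-squared test. Solving s = α ln(1 + n/α), with s species and n spiders, gives α near 50 and 54.

For sampled area a and site area A, I set ω = aα/n, x = a/(a + ω) and X = A/(A + ω). With U as the projected total minus s, each variance is approximately

U + (U/α − X + x)² × α/(s/α − x).

The standard errors become 23 and 24. Treating the estimates as independent, I get a difference of 36 ± 64 at 95% confidence, so these totals do not establish a winner.

I will also tell the trustees that this margin leaves out clumping and any regional departure from the logseries, and that field checks support only a doubling of area.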